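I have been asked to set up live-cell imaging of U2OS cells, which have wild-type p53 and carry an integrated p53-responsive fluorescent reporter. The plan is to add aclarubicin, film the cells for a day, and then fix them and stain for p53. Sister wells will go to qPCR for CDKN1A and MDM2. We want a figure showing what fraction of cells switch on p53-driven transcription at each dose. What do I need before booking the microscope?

Above all, I need the same cells without functional p53. Aclarubicin, like doxorubicin and CBL0137, destabilizes nucleosomes and can turn on an integrated p53 reporter when p53 is absent, perhaps by freeing paused polymerase as histones leave. Counting bright cells won't tell me what made them bright. Neither will the qPCR, since CBL0137 induces endogenous targets largely without p53 and aclarubicin could do likewise. Staining will only show whether the protein accumulated. Labs have had differing results here, so I need to see how our line behaves.

I'll knock out TP53 in the reporter line, verify several clones and pool them. Dominant-negative p53 would also serve if cloning is slow.

Both populations go on one plate, with identical exposure settings, for 24 hours. Each gets vehicle, closely spaced aclarubicin doses, and Zeocin starting at 500 μg/ml. DNA breaks alone don't activate the reporter without p53, so Zeocin should work only in the parental cells. I'll add 1 μM CBL0137 as a histone-evicting control and bracket that dose, since its reporter peak in wild-type HT1080 cells is narrow, around 0.5–1.5 μM. Cells with no reporter will give me background fluorescence at each dose. Sister wells of both genotypes go to qPCR.

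For each genotype I'll report treated minus vehicle as well as treated divided by vehicle. Knockout can drop the resting signal more than 500-fold, so matching folds could hide very different outputs.

If aclarubicin lifts a readout clearly above vehicle and background in the knockout, while Zeocin lifts it only in parental cells, I'll report a p53-independent component. If the knockout abolishes the response, I'll call it p53-dependent. With parental cells alone, the legend could say only that fluorescence and transcripts rose. We want more than that, so I'll make the knockout pool first and book the microscope afterwards.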